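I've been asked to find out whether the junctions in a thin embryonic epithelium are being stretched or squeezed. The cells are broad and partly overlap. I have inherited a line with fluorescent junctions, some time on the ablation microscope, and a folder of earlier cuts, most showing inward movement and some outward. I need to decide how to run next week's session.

First I must get a nuclear label in, in a second colour. In cells this flat, nuclei often lie under junctions, and striking one might give outward movement that I'd mistake for tension. I'll check a stack before every shot, aim clear of all nuclei, and image them again afterwards, scoring damage with the direction hidden.

The link is only a correlation from fly amnioserosa, so I'll also fire over some nuclei for comparison. The old outward cases stay unexplained. I'll entertain tension only if cuts that spare nuclei also move outward.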